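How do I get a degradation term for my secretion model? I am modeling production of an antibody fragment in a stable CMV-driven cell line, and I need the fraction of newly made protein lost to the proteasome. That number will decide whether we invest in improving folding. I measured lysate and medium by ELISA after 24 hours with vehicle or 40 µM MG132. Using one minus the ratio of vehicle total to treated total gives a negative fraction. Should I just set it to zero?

**Best answer:** No, because your formula requires equal synthesis in both cultures. A constitutive promoter does not ensure that. Extended, high-dose MG132 can reduce transgene mRNA and leave severalfold less product in cells and medium, hiding real degradation. Entering zero could wrongly end the folding project.

Write cellular protein at steady state as P = t × m / (d + s), where m is mRNA and t, d and s are the translation, degradation and secretion rate constants. You intended to change only d, but m may have moved too.

1. Check m first, in every condition assayed. Run RT-qPCR on DNase-treated RNA, include controls without reverse transcriptase, and confirm stable reference genes at equal RNA input. The fold change is 2^(−ΔΔCt).
2. If transcript and product both fell, leave these data out of the degradation fit. Dividing by the mRNA change is not a reliable repair, because translation may also have changed.
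3. Try 1–10 µM for 2–8 hours with matched vehicle. Use the gentlest exposure that builds up polyubiquitin without lowering viability or transgene mRNA. Make the assay more sensitive before lengthening treatment.
4. Account for product in lysate, medium and insoluble pellet, so that relocation is not scored as destruction.
5. Check an unrelated reporter from the same vector. If its transcript drops too, suspect a promoter-level or global effect. Do not add an NF-κB explanation without testing IκBα and nuclear p65.
6. Run a short pulse-chase with vehicle, MG132 and epoxomicin. Fit s from labeled product appearing in the medium and d from loss of label summed across fractions. The degraded fraction is approximately d / (d + s), and the portion suppressed by both inhibitors in viable cells estimates the proteasomal share.

The evidence for this transcript loss is thin and does not exclude toxicity. Some systems show increased CMV expression instead, so measure m in your own line.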